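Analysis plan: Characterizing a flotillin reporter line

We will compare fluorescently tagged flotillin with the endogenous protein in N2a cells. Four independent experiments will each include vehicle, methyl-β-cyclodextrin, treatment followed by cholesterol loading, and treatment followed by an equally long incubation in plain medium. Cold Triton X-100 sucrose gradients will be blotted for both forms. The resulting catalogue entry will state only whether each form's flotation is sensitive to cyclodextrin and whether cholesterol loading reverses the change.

The four planned conditions are sufficient. More would be needed to attribute a shift to cholesterol removal. Mild cyclodextrin can displace proteins in N2a cells while bulk cholesterol appears constant and the proportions of phosphatidylcholine and sphingolipids decline, and loading still reverses that displacement. Since this pattern varies among laboratories, a study naming the responsible lipid would need to check it locally.

Our entry describes the response to two manipulations, and that description holds whichever lipid is responsible. We will therefore use the standard analysis.

For each form of flotillin, we will divide the signal in buoyant fractions by the signal across the whole gradient. Within each experiment, we will compare cyclodextrin with vehicle to assess sensitivity, and loading with plain-medium recovery to assess reversal. Paired differences will be reported with confidence intervals.

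If treatment lowers the buoyant share and loading restores it beyond recovery alone, the entry will read "cyclodextrin-sensitive and reversed by cholesterol loading." We will proceed without a lipid profile.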